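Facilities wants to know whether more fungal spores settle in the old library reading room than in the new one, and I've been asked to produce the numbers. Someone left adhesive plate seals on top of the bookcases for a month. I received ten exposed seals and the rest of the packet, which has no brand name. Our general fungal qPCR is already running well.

Indoor catches can be small, so I can't afford a wasteful preparation. An ethanol or acetone soak would get the plastic out of my way, but the dried residue may give no signal at all. Beating the seal itself should roughly match the yield from free spores.

My real unknown is this glue. Microseal 'B' holds together under beating, whereas an adhesive that sheds clumps can ruin the extraction. I'll therefore start with the unused seals, drying tenfold spore dilutions onto them overnight.

Each 3 × 1 cm cutting gets bent edge to edge into an open loop and placed in a PowerSoil Pro bead tube with 800 µL of lysis buffer. The programme is three 45-second runs at 4.5 m/s with 15-second breaks, performed twice, with ice after each round. Then I'll inspect the adhesive, purify and elute in about 36 µL.

If the glue is intact, copy numbers resemble those from matching film-free aliquots, and clean-seal and reagent blanks are negative, I'll process several cuttings per library seal. Any negatives will be reported as below my lowest reliably detected spike.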